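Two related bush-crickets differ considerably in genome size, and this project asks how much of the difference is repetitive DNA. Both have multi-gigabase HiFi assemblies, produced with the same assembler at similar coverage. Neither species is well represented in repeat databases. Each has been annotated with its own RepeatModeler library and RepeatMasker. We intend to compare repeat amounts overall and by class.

**Primary measurement.** Both assemblies will receive a dedicated tandem search before comparison. The existing annotations mainly capture interspersed families and short motifs, so an expansion of long satellites could be misread as extra nonrepetitive DNA.

**Procedure.** Interspersed repeats will be replaced by Ns in working copies. Tandem Repeats Finder will scan each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. One chromosome per species will be rerun at a maximum period of 2000, and an appreciable gain in either will set that value for both. Overlapping hits will be collapsed into zero-based BED intervals. Their union with the RepeatMasker annotation will define each species' repeat bases and its softmask.

**Comparison.** We will divide the difference in repeat bases by the difference in assembly length, showing the added tandem contribution separately. No fixed correction will be assumed, because the shortfall is poorly characterized across species and may be small in either.

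**Interpretation.** Class estimates depend on the pipeline even where interspersed totals agree. We will repeat the interspersed annotation with HiTE and present both estimates before attributing growth to any element class.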